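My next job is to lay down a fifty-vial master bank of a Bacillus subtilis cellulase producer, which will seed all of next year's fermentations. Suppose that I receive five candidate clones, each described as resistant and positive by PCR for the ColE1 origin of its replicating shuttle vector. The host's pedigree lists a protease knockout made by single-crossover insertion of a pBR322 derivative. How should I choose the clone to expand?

Every vial will inherit whatever I choose, so I need to know what those positives mean. The knockout catches my eye, because it can have left the ColE1 origin in the chromosome. I'll compare the construction records with our vector, markers included, and put untransformed host through the same PCR. If it gives a band, I need new primers.

Would amplifying our cellulase insert settle things? It would find the gene even if the vector had recombined into the shared DNA, and such a clone could still be resistant. I have no established rate for that, so I must look directly.

If the maps overlap, I'll give all five 30 minutes at 37 °C in resuspension buffer with 1 mg/ml lysozyme, miniprep them, and run cut and uncut samples against the original plasmid. An extra integrated copy could escape me, but a day or two will tell me whether free plasmid is there.

I'll expand a clone that has free plasmid, the complete digest pattern and good cellulase activity.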